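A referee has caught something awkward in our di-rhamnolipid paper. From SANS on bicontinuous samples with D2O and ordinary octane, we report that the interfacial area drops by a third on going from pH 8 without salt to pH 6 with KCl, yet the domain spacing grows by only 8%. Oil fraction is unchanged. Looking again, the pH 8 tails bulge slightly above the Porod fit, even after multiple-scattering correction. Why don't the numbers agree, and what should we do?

Most likely the pH 8 area is overestimated because the fit counts the bulge as extra interface. At fixed volume fractions and similar geometry, spacing varies inversely with area, so losing a third should increase it by 50%. Your 8% implies a loss of only about 7%.

I would consider these causes, in order:

1. The film itself may be scattering. Bulky, hydrated sugar headgroups probably form a third contrast level, whose signal lowers the fitted roughness and inflates the area. Salt-free, charged di-rhamnolipid can have no valid Porod region at all, and multiple-scattering correction won't restore one. The shoulder's origin is uncertain.
2. Micelles may coexist in the water domains, since the charged rhamnolipid is more water-soluble. Acid and KCl would drive that surfactant into the film. Refit with a small-micelle term, checking that the amount required fits your surfactant inventory.
3. The geometry may really differ. A corrugated film, or one curved towards oil droplets, changes the relation between area and spacing. Conductivity and NMR self-diffusion would test whether both samples are bicontinuous.

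Start by fitting both conditions over the same range and plotting q⁴exp(q²t²)(I − background) against q, where t is the roughness. If a hump or rise survives plausible changes in background and t, the model fails. Don't narrow the window to hide it. Then calculate (d/2)(S/V)/[φ(1−φ)], with d the Teubner-Strey period and φ the oil fraction of oil plus water. Bicontinuous geometry gives about 6 to 7, and much more suggests an inflated area.

Next, fit both curves with area times spacing held constant. If the pH 8 excess looks like an aggregate 15 to 25 Å in radius, micelles are plausible, though not proven. For independent evidence, try surfactant diffusion NMR, or measure the excess aqueous phase of a nearby phase-separated sample by SAXS. Before assigning the shoulder, use deuterated octane matched to the water and fit both contrasts together.

Tell the referee the objection is valid, show the residuals, withdraw the one-third claim and report the spacing change as the firm result. Without a plateau, omit the pH 8 roughness and either omit its area or flag it as a probable overestimate. You can offer S/V ≈ 14φ(1−φ)/d as a model-dependent estimate. Label the pH 6 area and roughness as apparent even with a plateau, since the headgroup bias can remain.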